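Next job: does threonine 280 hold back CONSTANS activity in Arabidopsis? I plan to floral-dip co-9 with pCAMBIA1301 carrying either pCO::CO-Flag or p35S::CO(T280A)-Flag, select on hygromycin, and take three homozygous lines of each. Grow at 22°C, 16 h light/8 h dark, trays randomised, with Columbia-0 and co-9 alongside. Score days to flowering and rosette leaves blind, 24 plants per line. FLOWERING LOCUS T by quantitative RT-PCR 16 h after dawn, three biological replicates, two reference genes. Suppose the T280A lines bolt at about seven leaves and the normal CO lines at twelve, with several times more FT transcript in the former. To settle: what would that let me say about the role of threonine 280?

The obvious reading is that threonine 280 restrains CO. Replacing it with alanine gives more FT and flowering five leaves earlier, as expected if an inhibitory site has been lost.

However, the constructs differ in promoter as well as in that residue. The native promoter gives low, clock-regulated expression, mainly in leaf veins, whereas 35S gives strong expression throughout the day in most tissues. To credit the mutation, I would need that difference to have little effect on flowering. In fact CO dose is limiting for FT, and ordinary CO expressed from 35S raises FT strongly and causes very early flowering, even in long days. The promoter pushes in the same direction as the proposed effect and could easily account for all of it. Seven leaves against twelve is plausible even if T280A does nothing.

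My controls do not separate these explanations. Three lines per construct guard against insertion effects, but every mutant line still carries 35S. Blinding and randomisation make the difference trustworthy without identifying its cause, and Columbia-0 and co-9 only tell me how well the constructs complement.

I should build pCO::CO(T280A)-Flag and compare it with pCO::CO-Flag in co-9 before investing in homozygous lines. Adding p35S::CO-Flag would also give a matched pair, but overexpression may push flowering so near its limit that a difference is hidden. I will measure CO transcript and Flag-tagged protein in several independent lines of each. Earlier flowering and more FT at comparable CO transcript levels would support a restraining role, and the protein levels would help distinguish greater stability from greater activity.

As planned, the result would show only that overexpressed CO(T280A) can still promote flowering. It would not tell me whether threonine 280 holds CO back, so the promoters must be matched.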